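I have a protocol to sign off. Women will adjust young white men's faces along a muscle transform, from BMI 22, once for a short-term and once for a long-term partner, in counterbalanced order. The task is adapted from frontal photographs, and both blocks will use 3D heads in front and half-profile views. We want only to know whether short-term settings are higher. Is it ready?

Order effects are the obvious concern, but counterbalancing covers them.

What catches my eye is the move to a new presentation, since a value that repeats well under one method can jump under another. Preferred facial weight does, rising about 1.4 BMI units from photographs to two-view 3D. That would wreck a prediction that women slim these faces.

Our answer, however, is one setting minus another from the same display. A shift common to both cancels, and the short-term preference for muscle shows no detectable dependence on format. Both means may well be heavier without changing the conclusion.

I'll approve it as it stands, with a paired comparison, expecting roughly half a BMI unit more muscle for short-term partners.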